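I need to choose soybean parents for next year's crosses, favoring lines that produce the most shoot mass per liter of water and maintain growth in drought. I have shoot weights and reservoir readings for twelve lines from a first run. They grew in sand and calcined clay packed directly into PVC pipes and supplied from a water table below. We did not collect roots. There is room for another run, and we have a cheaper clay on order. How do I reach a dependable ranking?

Treat your first ranking as provisional, and repeat the run with polyethylene liners. Soybean in bare PVC can be stunted and shallow-rooted even when well watered, so you could select parents for how they cope with the container. The evidence is limited to one system, with no established cause. Include replicated lined and unlined controls, and compare shoot mass and rooting depth to judge your earlier data.

Before that run, raise plants to maturity in the cheaper clay. Good wicking does not rule out leaf necrosis or premature death. Then proceed as follows.

1. Blend granitic sand and the approved clay 60:40 by volume.
2. Put 5 cm of gravel at the inlet of a capped pipe, 10 cm wide and 40–60 cm tall, and fill it with mix. Attach a sight tube and a reservoir-fed float valve.
3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.
4. Line the rooting pipes, including borders, since small borders give less shade. Keep the liner bottoms open so that mix touches mesh, and tap while filling.
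5. Hold the water table 2 cm below the mesh, saturate from above, and drain until moisture stabilizes, about four days.
6. Sow, cover until emergence, and add 1 cm of gravel mulch.
7. After establishment, lower the water table in the drought columns, choosing depths from a plot of moisture against height above the water. Expect a 20-cm drop to cost roughly 40% of shoot mass.
8. Multiply the fall in reservoir level by reservoir cross-sectional area to get water use, omitting about four days after each adjustment. Confirm steady moisture profiles and negligible loss after shoot removal.
9. Examine rooting depth in a few controls. If they are stunted, check liner and clay, then surface moisture. A dry top may call for shorter columns.

Rank the lines using lined columns only, by shoot mass per liter and by the ratio of droughted to control shoot mass.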